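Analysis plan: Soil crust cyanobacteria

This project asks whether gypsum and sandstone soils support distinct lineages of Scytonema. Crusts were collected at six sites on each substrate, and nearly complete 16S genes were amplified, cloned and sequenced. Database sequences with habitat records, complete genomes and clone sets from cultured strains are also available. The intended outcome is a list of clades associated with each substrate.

Because one strain may carry divergent 16S copies, a pooled tree could mistake gene variants for substrate specialists. We will therefore proceed as follows.

1. We will align sequences of at least 1,400 bases with copies from known strains, defining types by within-strain differences that recur across strains. If each genome's copies cluster together, filtering will be omitted.
2. Otherwise, every clone and database record will be typed, and ambiguous ones withheld. The type with most references will be analyzed first, and other abundant types separately.
3. Exclusions will be tabulated by substrate. Losses of about a third are plausible in Endozoicomonas, but that figure may not transfer here.
4. After realignment with outgroups, we will infer likelihood and parsimony trees with 1,000 bootstraps each, and a Bayesian tree checked for convergence. Model-based analyses will use GTR with gamma rates.
5. Only strict-consensus clades will support substrate claims, because most splits can vary among methods even after filtering.

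The effect of pooling is uncertain, so we will also inspect an unfiltered tree labeled by type and substrate.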